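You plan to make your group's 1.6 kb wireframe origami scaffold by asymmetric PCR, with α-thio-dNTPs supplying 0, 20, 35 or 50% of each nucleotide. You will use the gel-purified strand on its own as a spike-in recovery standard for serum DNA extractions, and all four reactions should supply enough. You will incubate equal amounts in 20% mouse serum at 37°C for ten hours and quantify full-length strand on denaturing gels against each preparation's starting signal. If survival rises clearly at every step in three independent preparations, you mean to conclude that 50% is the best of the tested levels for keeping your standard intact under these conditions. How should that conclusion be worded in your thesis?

Your four preparations share a sequence, a purification and a serum exposure, so I would look first for anything besides sulfur content that changes along the series. Thio-nucleotides can lower PCR yield and increase truncated products, but you expect enough from every reaction, and gel purification followed by equal loading removes most of that difference. The polymerase may also incorporate them at a different frequency from the one supplied. That affects only the label, since your percentages describe the reaction mixture.

The measurement could differ too, because backbone substitution may change staining. Dividing by each preparation's own starting signal cancels that. Phosphorothioates also bind serum proteins more strongly, but any strand held in the well or lost in handling would tend to make the highly substituted samples look worse, so it would hardly manufacture your rising trend. A denaturing gel exposes internal nicks, although it cannot resolve a few bases trimmed from a 1.6 kb strand. That is within the ordinary meaning of full length on a gel.

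Then there is the possibility that all four are being tested in a form you will not use. If you were folding origami, heavy substitution could weaken staple pairing, and the most durable strand might not make the most durable structure. Your standard is the bare strand, however, which is exactly what you are incubating. Whether it extracts like native DNA is a separate question that your claim about intactness does not depend on. Three independent preparations, with a clear rise at every step, make a lucky batch an implausible explanation.

Given that result, you can confidently write: “Of the α-thio-dNTP fractions tested (0, 20, 35 and 50% of each nucleotide supplied), 50% best preserved the full-length single-stranded standard after ten hours in 20% mouse serum at 37°C, as measured by denaturing gel electrophoresis in three independent preparations.”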